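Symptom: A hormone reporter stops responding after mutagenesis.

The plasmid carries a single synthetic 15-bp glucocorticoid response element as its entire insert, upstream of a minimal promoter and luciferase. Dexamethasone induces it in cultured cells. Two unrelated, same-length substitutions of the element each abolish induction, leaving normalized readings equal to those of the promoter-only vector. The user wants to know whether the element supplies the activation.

Likely cause: The substitutions have destroyed the activating site, as intended.

What to consider: In a natural enhancer, loss of expression after substitution can be misleading. A damaged region may disable the surrounding enhancer, even though the remainder would work if that region were removed. Several independent substitutions can share this effect. In that setting, you would compare them with a deletion of the neighborhood, then investigate any disagreement with inversions and mutations in neighboring sites.

Here the element is the entire insert. There is no surrounding enhancer to disable, and no neighboring enhancer site that a deletion could remove with it. The promoter-only vector already shows what happens without the element, and it matches both mutants.

Action: Confirm the plasmid sequences, and compare induction across independent transfections, with the intact reporter and empty vector on each plate. If the pattern holds, report that the element supplies the hormone-dependent activation of this construct. No additional deletions or inversions are needed. Keep the conclusion to the reporter you tested.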